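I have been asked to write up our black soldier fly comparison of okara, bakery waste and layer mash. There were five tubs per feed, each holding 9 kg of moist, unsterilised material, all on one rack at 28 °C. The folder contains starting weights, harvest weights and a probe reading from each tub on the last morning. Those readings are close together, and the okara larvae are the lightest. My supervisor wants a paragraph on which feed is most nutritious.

Before I blame the okara, do I know how warm these larvae were? That much wet feed makes its own heat. One feed may peak early, probably through microbes, and another late as the larvae grow. Tubs can be over 20 °C apart midway and still finish alike, so my last-morning readings settle nothing.

For now I can only write: "Larvae were lightest on okara. Earlier substrate temperatures are unknown, so heat and nutrition both remain possible explanations."

Above all, the rerun needs a core temperature from every tub, at least daily from filling. I will also take pH and edge temperatures, note where larvae gather, weigh a daily sample and count survivors. Growth in percent per day is 100 × ln(later weight / earlier weight) / days elapsed. Plotting it beside temperature will show whether it dips during or after a peak.

If the curves agree, my worry fades. Otherwise I need cooled and uncooled tubs of each feed, at equal ration, moisture and density. A smaller weight gap under matching cooled curves would point to heat.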